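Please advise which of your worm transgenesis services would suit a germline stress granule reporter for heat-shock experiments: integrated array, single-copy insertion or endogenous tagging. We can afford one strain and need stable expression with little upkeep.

Endogenous tagging is the best fit. A CRISPR knock-in is expressed at native levels, is the least likely of the three to be silenced in the germline, and needs no selection once homozygous. Native levels matter here because overexpressed stress granule proteins can form granules without any stress.

For the target, I suggest gtbp-1, the worm G3BP orthologue, with GFP at the C terminus on a short flexible linker. It is largely diffuse in unstressed gonads and forms clear foci after heat shock. TIAR-1 is a good alternative if your work concerns the TIA-1 family, although it also associates with P granules. Check the Caenorhabditis Genetics Center before ordering, as both have been tagged and an existing strain could save your budget.

Single-copy insertion is the better choice if you need germline-only expression, want to express a mutant variant, or know that tagging the native gene impairs it. The mex-5 promoter and tbb-2 3′ UTR at an established landing site are a usual combination, with somewhat more risk of silencing. I would avoid an integrated array, since repetitive arrays are usually silenced in germ cells.

In your order, specify a worm-optimised GFP with introns, removal of any selection cassette, and a homozygous line sequenced across the insert and both junctions. Choose a red tag such as mScarlet instead if you plan to cross into existing GFP lines. On arrival, outcross two or three times, compare brood size with wild type, and freeze several vials.

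For a first experiment, use well-fed day-one adults raised at 20°C from hatching. Germline reporters are often kept at 24 to 25°C to limit silencing, but this can suppress large heat-induced granules in the gonad core, even while oocytes still respond. Float sealed plates in a 32°C water bath for about three hours and image immediately alongside unheated controls. Mount in levamisole and keep time on the slide short, because azide and prolonged mounting can induce granules by themselves.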